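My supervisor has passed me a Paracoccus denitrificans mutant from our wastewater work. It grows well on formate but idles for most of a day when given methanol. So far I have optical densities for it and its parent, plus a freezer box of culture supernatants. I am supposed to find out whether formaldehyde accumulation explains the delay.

Ordinarily I would assay those supernatants, but leaky cells can shed several times more formaldehyde while staying viable and normal inside. I need fresh pellets from both strains, inoculated densely (OD600 about 0.2) and harvested every few hours alongside viability plates. After removing all medium, I'll bead-beat in buffer, quantify formaldehyde with Purpald, and divide the amount recovered by the harvested cells' combined volume. I'll favor toxicity if that value exceeds the parent's while colonies decline. The pattern comes from a few Methylobacterium mutants, so my parent strain must set the baseline.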